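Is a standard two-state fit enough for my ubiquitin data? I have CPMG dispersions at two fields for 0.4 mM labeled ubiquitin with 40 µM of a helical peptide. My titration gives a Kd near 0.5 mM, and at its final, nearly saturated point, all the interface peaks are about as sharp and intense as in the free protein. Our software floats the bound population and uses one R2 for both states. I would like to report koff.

Yes, go ahead with the standard fit. Sharing R2 causes trouble when the complex exchanges among conformations that make its R2 much larger than the free protein's. The fit then underestimates the bound population and overestimates Kd, even with correct shift differences. The sign is binding-site peaks that remain weak near saturation, and the remedy is to fix the population from the titration and float the bound R2. Your interface peaks are sharp and intense at that point, so that extra relaxation is absent.

Fit the two fields together, with global kex and pB, one |Δω| in ppm per residue, and one R2 per residue and field shared by both states. Then report koff = (1 − pB)kex with its uncertainty.

As a routine check, convert the fitted population using Kd = (1 − pB)(L/pB − P), with L = 40 µM and P = 400 µM. It should agree with your titration within the errors, including those in the concentrations. If you want the association rate too, divide koff by Kd.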